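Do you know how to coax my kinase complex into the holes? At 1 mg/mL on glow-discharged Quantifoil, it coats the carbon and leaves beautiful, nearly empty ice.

The carbon is probably soaking up your protein, so I'd saturate it with a double application. Apply 3 µL, wait 20 to 30 seconds, wick most of it off from the side, then add a fresh 3 µL and blot and plunge promptly. If the complex tolerates it, also raise the concentration to 3 to 4 mg/mL.

If that isn't enough, try these in order:

- Switch to UltrAuFoil, since gold foil often takes up less protein than carbon.
- Change the surface by halving the glow discharge time, or discharge with amylamine for a positive charge.
- Add detergent just before freezing, such as 0.005% LMNG or 0.05% octyl glucoside, to reduce sticking. CHAPSO at 4 to 8 mM also works, but often needs 5 mg/mL protein or more.
- Use graphene oxide or 2 nm continuous carbon at 0.05 to 0.2 mg/mL, which puts that affinity for carbon to work. Start here if sample is scarce, favoring graphene oxide below about 200 kDa for its lower background.

Before making more grids, image some thicker holes on the ones you have. Particles crowded at the rims or present only in thicker ice mean your beautiful ice is too thin for the complex, and blotting for one or two seconds less may be all you need.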